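**When does a small change conceal a large one?**

Under some antibiotics, individual susceptible bacteria shift their light-scattering spectra in opposite directions, while others remain unchanged. The mean spectrum can then resemble an untreated culture's, wrongly suggesting that the strain is resistant.

Similarly, an antibody may recognize a protein carrying either one phosphate or two. A drug that converts the double form into the single can leave the band steady, despite working well. Each readout merges components that behave differently.

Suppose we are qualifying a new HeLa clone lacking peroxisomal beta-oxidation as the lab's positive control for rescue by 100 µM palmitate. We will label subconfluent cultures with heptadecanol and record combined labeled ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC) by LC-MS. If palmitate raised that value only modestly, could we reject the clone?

The lipid classes are merged just as the bacteria and protein forms were, although here one simply dilutes the other. In such mutants, ether PE recovers almost fully while PC does not budge, so we could discard a good clone. Wild-type totals are a poor yardstick too, since palmitate markedly lowers their PC, by an unresolved mechanism. Decide class by class:

1. Treat clone and wild type, with and without palmitate, with 40 µM heptadecanol or vehicle for 24 hours.
2. Normalize to class standards and protein, then subtract vehicle values.
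3. Record PC(O-37:4) as secondary information.
4. Accept the clone if its own PE(O-39:7) rises to near both wild-type levels.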